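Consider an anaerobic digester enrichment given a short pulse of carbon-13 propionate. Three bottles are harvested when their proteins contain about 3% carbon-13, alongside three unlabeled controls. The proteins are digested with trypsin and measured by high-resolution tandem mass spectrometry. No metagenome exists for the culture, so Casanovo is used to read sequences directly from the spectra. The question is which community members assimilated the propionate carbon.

Discard predictions scoring 0.99 or below before building the search database. This step follows from how the sequences arise.

A precursor fixes a peptide's total mass, while its fragments reveal residue order. Wherever fragments are missing, several sequences of equal mass fit. Repeated measurements of one peptide can therefore generate the correct prediction plus several wrong variants, each fitted to observed peaks, including noise.

A search retains the top candidate. If the true sequence scores S and its best variant scores V, identification requires S > V. Decoys rarely fit as well as either, so a winning variant passes error control. Deleting it afterward leaves nothing, but deleting it beforehand lets the truth win.

It follows that net gain equals true peptides freed minus true peptides discarded. This can be positive, and only a new search reveals it.

Search uncleaved entries at 1% FDR, quantify incorporation, and map labeled peptides to taxa. Because direct evidence for this mechanism is limited, repeat at several cutoffs, maximizing labeled peptides that recur across bottles and match plausible references.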